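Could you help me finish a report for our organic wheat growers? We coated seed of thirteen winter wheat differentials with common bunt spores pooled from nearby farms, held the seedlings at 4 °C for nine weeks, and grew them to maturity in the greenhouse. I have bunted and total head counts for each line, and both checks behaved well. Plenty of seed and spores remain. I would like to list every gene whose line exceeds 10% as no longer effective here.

Base that list on a field trial, and report your current failures as unconfirmed. The 10% cutoff does not transfer to plants given long, constant cold and then grown indoors. The same spores can push several times as many differentials over it, probably because prolonged early cold favors infection and weakens some resistances. You could end up steering growers away from useful genes.

Good checks do not rule this out. A susceptible check has little room to rise, and strong resistance holds in both settings, while the lines between them can change verdict.

1. Coat fresh seed of all thirteen lines and both checks with the same spore batch, at about 0.75 g per 100 g.
2. Sow outdoors in autumn, when the soil is at 5–10 °C. Use at least two randomized blocks with roughly 140 plants per plot, and repeat the next season.
3. Calculate incidence as 100 × bunted heads / total heads. One bunted spikelet makes a head bunted. Distrust passes if the susceptible check is below about 50%.
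4. List a gene as overcome when field incidence repeatedly exceeds 10%. Keep it when incidence stays at or below 10%.
5. Retest borderline or conflicting lines outdoors. Your pool could hide a rare virulent race, but a higher indoor score cannot distinguish that from an environmental effect.
6. Flag genes that fail only indoors as possibly environment-sensitive, and recommend them in combination with other effective genes. Leave an indoor failure unresolved if the line cannot overwinter outside.

Your existing counts remain useful for rough ranking and spotting strong resistance. Evidence on the size and cause of the shift is thin, so compare your two sets of verdicts line by line. Avoid a single correction factor, because genes respond differently. Tell growers that the findings cover only this inoculum, and that indoor failures may matter more where seedlings face similarly prolonged cold.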